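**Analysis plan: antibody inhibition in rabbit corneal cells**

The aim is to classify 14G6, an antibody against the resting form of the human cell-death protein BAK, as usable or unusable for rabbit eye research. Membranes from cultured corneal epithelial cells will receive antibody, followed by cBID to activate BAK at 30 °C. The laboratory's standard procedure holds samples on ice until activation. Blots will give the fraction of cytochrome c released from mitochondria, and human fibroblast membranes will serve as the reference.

No classification will rest on cold pre-incubation alone. In fibroblast membranes, ice is adequate for 14G6 to block human BAK, whereas efficient blocking of mouse BAK takes pre-incubation at 30 °C. Should rabbit BAK share that requirement, the standard procedure would wrongly exclude the antibody despite a successful reference.

Each preparation will be split between ice and 30 °C, with 0.1 mg/mL antibody for 30 minutes in both arms. Both arms will contain the human reference and controls with no antibody, no cBID and neither. We will then add cBID and assay the arms side by side.

Within each arm, inhibition will be calculated as 1 − A/B. Here A is the increase in release caused by cBID with antibody present, and B is the increase without antibody. The following rules will apply in order.

1. If warming produces release without cBID, we will repeat with less heat or less time before interpreting inhibition.
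2. If both arms show similarly strong inhibition, we will retain ice.
3. If the warm arm is clearly superior, we will adopt it and state the temperature with any claim of rabbit reactivity.
4. If neither arm is well inhibited, classification will be deferred.

**A collaborator asks:** How much can we count on warming, and what happens if it does nothing?

**Response:** It gives efficient, though not necessarily total, inhibition in mouse fibroblast membranes. For rabbit cornea it is just the first thing to try, since the rabbit protein might not be recognized at any temperature. If it fails, we will lengthen the pre-incubation, then increase the antibody, and test whether 14G6 shifts the BAK band on a native gel. Binding without protection will be recorded as such, and absence of both as non-reactive under the stated conditions. In either of those cases, we will choose another inhibitor.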